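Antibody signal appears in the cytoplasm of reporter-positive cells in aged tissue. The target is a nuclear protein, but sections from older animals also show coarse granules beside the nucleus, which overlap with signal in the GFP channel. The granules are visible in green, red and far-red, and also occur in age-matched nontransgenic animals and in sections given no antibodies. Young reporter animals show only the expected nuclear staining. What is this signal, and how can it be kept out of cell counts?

This is almost certainly lipofuscin, the autofluorescent pigment that accumulates in lysosomes with age. Its presence without antibodies or transgene rules out both antibody binding and GFP, and coarse perinuclear granules with broad emission are typical.

To suppress it, treat sections after immunostaining with TrueBlack, diluted 1:20 in 70% ethanol, for about 30 seconds, then rinse in PBS and use an aqueous mountant. Avoid detergent afterward because it strips the quencher. Filtered 0.1% Sudan Black B in 70% ethanol for 10 to 20 minutes is cheaper, but adds red and far-red background. Either can dim real signal, so treat all ages alike and boost GFP with an antibody if needed.

For counting, segment nuclei on DAPI in single optical planes and score the target only inside that mask. Acquire a spare channel with no fluorophore and exclude pixels that are bright in it. Mask the granules rather than discarding the cells that contain them, or you will bias against old animals. Call a cell GFP-positive only when signal outside the granules exceeds that in age-matched nontransgenic tissue.

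Finally, run your aged nontransgenic and no-antibody sections through the same pipeline. They should give essentially no GFP-positive and no target-positive cells, respectively. If granules still get through, use spectral unmixing with an unstained aged section as the reference.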